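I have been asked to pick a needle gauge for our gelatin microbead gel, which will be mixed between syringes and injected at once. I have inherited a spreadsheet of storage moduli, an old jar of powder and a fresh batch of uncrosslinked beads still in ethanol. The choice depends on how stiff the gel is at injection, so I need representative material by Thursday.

I should air-dry the fresh beads for 24 hours at 25 °C, about 25% relative humidity and ordinary pressure. The high-vacuum line is tempting because it needs no heat, but it would slow their water uptake and hence their stiffening during mixing. I could end up choosing a needle for a misleadingly soft paste. If the old jar was vacuum-dried, its beads get an hour in water before I push a plunger. The effect is known for just one gelatin, so I will check that 20 µL of water disappears into ours in roughly a second.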